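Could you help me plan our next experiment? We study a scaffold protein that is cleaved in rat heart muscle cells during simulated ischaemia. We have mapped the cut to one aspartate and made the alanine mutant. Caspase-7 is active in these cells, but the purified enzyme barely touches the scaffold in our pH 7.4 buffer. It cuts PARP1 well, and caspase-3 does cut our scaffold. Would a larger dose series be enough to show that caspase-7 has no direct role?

Hold the dose series until you have varied pH. Ischaemic heart cells acidify, and good PARP1 cleavage does not show that your buffer suits the scaffold. Caspase-8, for instance, looks poor on gasdermin E in standard buffer, yet cuts it much better at pH 6.5. It uses the same Asp270 site as caspase-3, which it appears to bypass in acidified cells. Support for this is still slim, and your pair may not prefer acid, so test it as follows.

1. Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Set portions to pH 7.4, 7.0 and 6.5 at 37 °C, and confirm that your protein stocks do not shift them.
2. In each, incubate 2 µM scaffold with and without 100 nM caspase-7. Sample at 0, 30 and 120 minutes.
3. At 6.5, include a caspase-inhibitor reaction and your mutant. Neither should yield the fragment.
4. At 7.4 and 6.5, run caspase-7 on PARP1 and caspase-3 on the scaffold, to see whether any change is particular to your pair.
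5. Compare the fraction cleaved, f, on one gel. Well below Km, kcat/Km is approximately −ln(1 − f)/(E × t), with E the active enzyme concentration and t the time. If cutting stays weak everywhere, try more enzyme or dimer-stabilizing salts.
6. Measure intracellular pH during your ischaemia protocol and match the assay to it, going lower if necessary. Deplete each caspase separately, since a shared site gives identical fragments.
7. Counter acidification with about 5 mM ammonium chloride, or impose it alongside the stimulus with about 20 mM lactic acid. Hydrochloric acid should mimic lactic acid, whereas sodium lactate should not. Acid can also promote upstream caspase activation, so only the purified reaction isolates cleavage.

Whatever you find, state the pH alongside your conclusion.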